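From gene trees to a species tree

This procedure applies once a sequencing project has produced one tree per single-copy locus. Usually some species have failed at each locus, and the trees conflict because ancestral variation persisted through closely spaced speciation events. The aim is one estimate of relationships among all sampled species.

Let both the amount and the arrangement of missing species decide which summary program you use.

1. Tabulate the percentage of species absent from each locus, and view presence by clade. Equal percentages can conceal different patterns.
2. For scattered losses of roughly 80% upward, run Asteroid and unweighted ASTER beside ASTRAL-III. Hybrid weighted ASTRAL can lose its usual lead here, even when gene trees are poor.
3. Above 90%, also add Asteroid's splits to ASTRAL-III's search, because its accuracy can otherwise drop sharply.
4. For scattered losses up to about 60%, choose hybrid weighted ASTRAL, which profits from downweighting doubtful quartets. From 60% to 80%, run ASTRAL-III too, because either might win.
5. For clade-restricted loci, choose support-weighted ASTRID, which holds up while ASTRAL-III and weighted ASTRAL decline. Its behavior beyond about half missing is untested.
6. Whenever weighting, keep weak branches and use aBayes values, transformed as (3s − 1)/2, since these work better than bootstrap values.
7. Mark clades that differ between programs. The boundaries have thin support, so settle close calls with simulations reproducing your gaps.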